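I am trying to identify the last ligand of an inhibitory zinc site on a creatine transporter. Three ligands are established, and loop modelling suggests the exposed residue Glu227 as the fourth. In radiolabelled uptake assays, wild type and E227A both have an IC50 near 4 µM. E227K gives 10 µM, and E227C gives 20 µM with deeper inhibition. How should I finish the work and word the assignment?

Leave the fourth ligand unassigned for now. Removing the carboxylate changed nothing, which is a reason to question the loop model. The other mutants cannot cancel that result, because lysine can act at a distance and cysteine can create a new zinc contact.

First, look for other water-accessible candidates in models of each conformation and mutate them to alanine. Seek a zinc-bound structure, and compare their distances to the metal with that of Glu227.

Next, confirm surface expression and uptake, then titrate from submicromolar to millimolar zinc. Include wild type and a mutant lacking an essential ligand to define background inhibition. Compare a one-component fit with

v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2),

where v/v0 is uptake relative to zinc-free uptake, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Report K1 and f separately.

For now, write: "The Glu227 side chain is unnecessary for inhibition, and its predicted contact is in doubt." Labs' findings differ, and some sites survive losing a ligand, so check yours structurally before excluding it.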